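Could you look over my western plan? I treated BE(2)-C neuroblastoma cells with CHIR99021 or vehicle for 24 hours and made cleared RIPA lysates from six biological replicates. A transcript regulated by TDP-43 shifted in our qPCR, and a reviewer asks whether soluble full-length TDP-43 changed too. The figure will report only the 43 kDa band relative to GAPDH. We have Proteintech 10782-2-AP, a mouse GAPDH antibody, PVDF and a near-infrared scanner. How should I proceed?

Go ahead with the Proteintech 10782-2-AP you already have. Antibody choice becomes a concern when the target is the scarce endogenous 35 kDa fragment, which this polyclonal can miss even though its immunogen overlaps it. For that job you would start with Abcam ab57105 and verify the fragment in vehicle lanes, because the preference does not hold in every lab. Your figure reports only the 43 kDa band, which either antibody detects well.

1. Measure protein concentrations. Run a short dilution series of one lysate to find a load at which both TDP-43 and GAPDH respond linearly.
2. Load that amount of every sample on a 4–12% gel, placing each treated sample beside its own vehicle control.
3. Wet-transfer to PVDF and block the membrane.
4. Incubate overnight at 4°C with 10782-2-AP, starting at 1:1,000, together with your GAPDH antibody at its usual dilution.
5. Wash, apply near-infrared anti-rabbit and anti-mouse secondaries for separate channels, and wash again.
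6. Scan so that neither TDP-43 nor GAPDH is saturated. You have no need for an overexposed view.
7. Subtract local background from both bands and divide TDP-43 by GAPDH in each lane. Check that GAPDH itself does not shift with treatment.
8. Divide each treated ratio by its matched vehicle ratio. Plot all six fold changes, and calculate the mean and confidence interval on the log scale.
9. If you have a TDP-43 knockdown lysate, use it to confirm the band's identity.

Describe the result as soluble full-length TDP-43, since clearing the lysate removes insoluble material. If the band is steady and the interval is narrow, you can take that at face value and tell the reviewer that this pool changed little, if at all.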